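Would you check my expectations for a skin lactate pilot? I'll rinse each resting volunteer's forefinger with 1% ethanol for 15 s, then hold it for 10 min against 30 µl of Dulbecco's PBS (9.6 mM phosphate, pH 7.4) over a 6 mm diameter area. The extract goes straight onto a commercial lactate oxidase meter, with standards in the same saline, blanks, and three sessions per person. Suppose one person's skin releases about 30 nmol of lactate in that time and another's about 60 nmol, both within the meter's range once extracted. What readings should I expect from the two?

You should see about 1 mM for the first person and 2 mM for the second, since 30 and 60 nmol are each going into 30 µl. The sweat itself might add roughly 1 to 3 µl, lowering the readings slightly.

With such a small drop, I do wonder whether acidic sweat could move the pH enough to affect the oxidase. But 30 µl of 9.6 mM phosphate contains about 290 nmol of buffer. Even if all 60 nmol arrived as lactic acid, the pH would fall only to about 7, where the enzyme still works well. In reality, most arrives as lactate salt, because sweat pH is well above lactic acid's pKa of 3.9, and the other acids and ammonia are minor beside that much phosphate. The shift should therefore be smaller still, and your standards in the same saline are a good match.

I would expect blanks near zero and a clear, roughly twofold difference between the two people, with some ordinary variation in sweating across their three sessions.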